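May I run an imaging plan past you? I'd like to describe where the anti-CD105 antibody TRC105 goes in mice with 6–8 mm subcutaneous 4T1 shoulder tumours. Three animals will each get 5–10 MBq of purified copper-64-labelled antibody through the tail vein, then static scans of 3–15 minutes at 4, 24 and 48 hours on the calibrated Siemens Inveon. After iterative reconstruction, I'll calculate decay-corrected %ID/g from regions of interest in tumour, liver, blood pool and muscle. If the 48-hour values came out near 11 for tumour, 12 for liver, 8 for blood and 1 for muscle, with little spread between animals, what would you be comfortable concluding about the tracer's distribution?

The first consideration is whether enough signal survives. Copper-64 has a half-life of 12.7 hours, so about 7% remains at 48 hours, equivalent to 0.35–0.7 MBq before excretion. A 6–8 mm tumour weighs roughly 0.1–0.3 g and, at 11 %ID/g, holds roughly 5–20 kBq. With an 18% positron yield and a scanner sensitivity of a few percent, a 15-minute scan collects tens of thousands of tumour coincidences. That is ample, provided the longer scans are used at the last time point.

Resolution is the next concern. The Inveon resolves roughly 1.5 mm, and copper-64 positrons travel only a short distance, so the tumours span four to five resolution widths. Partial-volume loss might lower their values by roughly 10–30%, depending on how the regions are drawn. Spill-in should be small because the shoulder is well separated from the liver and adjacent muscle has little activity. The cardiac blood pool may also read somewhat low. Such errors could reorder tumour and liver, but cannot create an elevenfold contrast with muscle.

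Circulating antibody could also contribute to the tumour signal. However, if blood occupies roughly 5–10% of the tumour, a concentration of 8 %ID/g supplies only 0.4–0.8 of the observed 11. Most of the signal therefore represents tracer retained in the tissue.

The values support substantial, consistent tumour accumulation at 48 hours, with tumour-to-muscle contrast near 11 and tumour-to-blood contrast near 1.4. Liver uptake is comparable to tumour uptake, and considerable tracer remains in circulation, as expected for an intact antibody with hepatic clearance. The plan is sound for this descriptive purpose, with tumour uptake probably slightly underestimated. Attributing that uptake specifically to CD105 binding would be a further claim requiring a blocking or isotype comparison.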